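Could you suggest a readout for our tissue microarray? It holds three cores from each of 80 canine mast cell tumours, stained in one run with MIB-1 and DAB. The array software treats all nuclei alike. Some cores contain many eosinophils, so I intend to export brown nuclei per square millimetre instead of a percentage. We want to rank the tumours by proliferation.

Eosinophils often turn faintly brown nonspecifically, so even your density could push inflamed cores up the ranking. Grade nuclei by central DAB intensity and rank by strong nuclei per mm² of tumour. Begin with strong below 70, where 0 is darkest and 255 lightest, then adjust on inflamed cores until granulocytes drop out and clearly labelled tumour nuclei remain. Retain the other classes, since you will miss paler proliferating cells, and rerank without markedly inflamed cases. This probably reduces the inflation, but establishing tumour specificity takes KIT/Ki-67 double labelling.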